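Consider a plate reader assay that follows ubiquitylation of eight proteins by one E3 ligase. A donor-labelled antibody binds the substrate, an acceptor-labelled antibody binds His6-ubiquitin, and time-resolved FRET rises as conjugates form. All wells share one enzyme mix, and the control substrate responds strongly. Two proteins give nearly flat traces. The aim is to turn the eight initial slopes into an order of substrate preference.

Each slope multiplies three terms: the untagged modification rate, the tag's influence and the detection efficiency. His6 can suppress one substrate and spare the control, so dividing by the control need not remove its influence. A flat trace is consequently ambiguous.

Using untagged ubiquitin eliminates the second term. Measuring fractional substrate loss eliminates the third. Thus, immunoblot untagged reactions for each substrate's unmodified band, U, and rank by the initial ligase-dependent slope of 1 − U(t)/U(0). Since this interference is only thinly documented, run matched His6 reactions to learn which proteins it affects.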